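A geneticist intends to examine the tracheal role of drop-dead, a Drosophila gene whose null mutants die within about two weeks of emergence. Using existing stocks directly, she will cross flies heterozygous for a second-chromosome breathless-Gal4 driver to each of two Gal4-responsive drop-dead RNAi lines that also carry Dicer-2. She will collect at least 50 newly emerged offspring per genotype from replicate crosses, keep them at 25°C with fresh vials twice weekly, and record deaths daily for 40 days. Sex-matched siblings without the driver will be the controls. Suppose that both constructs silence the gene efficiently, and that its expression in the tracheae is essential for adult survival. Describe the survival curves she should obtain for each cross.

I picture a fly that inherits both the driver and the hairpin. Gal4 is active in its tracheae from embryonic life, so drop-dead is already silenced as the adult airways form in the pupa. Would it die before collection? Even null mutants emerge, so I expect this fly to emerge too. It then depends on defective airways, becomes sluggish and uncoordinated, and dies early. Its driverless sibling makes essentially no hairpin and keeps its gene function.

Could the driver's insertion itself shorten life? It might disturb a neighbouring gene, and both crosses would share that effect. But the fly carries only one copy, and to mimic this phenotype it would have to cut a lifespan of roughly two months to a week or two. That is unlikely for an established driver. Stray expression would matter for assigning the tissue, but tracheal silencing is sufficient to kill under the stated assumptions. Likewise, any balancer inherited by the controls might cost some longevity, but hardly enough to close that gap.

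I therefore expect the same pattern from both crosses. Driver-bearing offspring should start near 100% survival, then decline steeply after a few days, with a median of roughly one to two weeks and few or none surviving beyond about three weeks. One construct may act somewhat faster, and residual expression could leave a short tail. Driverless siblings should stay near full survival throughout that collapse and decline only gradually, with most still alive at day 40.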